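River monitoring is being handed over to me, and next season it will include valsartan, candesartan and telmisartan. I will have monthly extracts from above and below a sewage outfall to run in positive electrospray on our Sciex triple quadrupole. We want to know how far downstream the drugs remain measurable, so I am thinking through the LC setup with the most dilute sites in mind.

I should compare 1 mM ammonium fluoride against 0.1% formic acid before committing. Fluoride gives most sartans roughly ten times the [M+H]+ signal on at least one Agilent 6495 with Jet Stream. That may not carry over to our Sciex, but it is too much to overlook out of habit.

I will inject river extract spiked at 5–10 ng/mL, 2 µL in triplicate per additive, with fixed conditions, broad windows and flushing between. If the limiting drugs' weaker transitions gain signal-to-noise, the season runs on fluoride. Failing that, it runs on formic acid.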